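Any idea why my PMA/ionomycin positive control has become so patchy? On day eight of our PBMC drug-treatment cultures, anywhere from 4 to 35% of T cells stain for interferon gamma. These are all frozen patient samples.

If your drugs include a PKC agonist such as bryostatin, prostratin or ingenol, that's my first suspect. Prolonged exposure depletes the PKC that PMA acts on, and washing doesn't promptly restore it. Sort your existing results by treatment, donor and run, then see which pattern fits:

1. If vehicle wells respond but treated wells don't, it's probably the drug, through desensitisation, suppression or toxicity. Try a shorter pulse or several days of washout, and use vehicle cells as your technical control. CD3/CD28 is an alternative, though it can be blunted too.
2. If vehicle wells are also poor, suspect cell health after thawing and eight days of culture. Thaw with DNase, rest overnight, aim for over 80% viability, and feed every two to three days.
3. If each patient is consistently high or low, it may be subset composition, since naive cells make little interferon gamma. Gate memory CD4s and CD8s separately.
4. If whole runs fail, replace the stimulants. Use fresh aliquots at 50 ng/mL PMA and 1 µg/mL ionomycin for four to six hours with brefeldin A.

Next time, stimulate treated, vehicle and freshly thawed, rested cells from the same patient alongside a healthy reference donor, adding TNF and a viability dye. PMA lowers surface CD4, so gate those cells as CD3-positive and CD8-negative to avoid losing responders.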